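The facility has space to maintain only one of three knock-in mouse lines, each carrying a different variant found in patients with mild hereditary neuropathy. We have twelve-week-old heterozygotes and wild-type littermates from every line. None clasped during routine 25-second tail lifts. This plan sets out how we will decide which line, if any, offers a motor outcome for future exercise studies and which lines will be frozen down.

Subtly neuropathic mice can begin a suspension with legs spread and narrow them only after a minute or two, whereas wild types usually hold the spread for six. Our brief lifts could therefore discard a useful line. Before choosing, we will video one ethically approved, uninterrupted six-minute suspension per mouse, halting for distress. Blinded hindlimb angles at 1–2 and 4–5 minutes will be compared with littermate values, and late narrowing corroborated by nerve conduction will guide selection. Only one model supports this timing, so we will also inspect each line's full time course.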